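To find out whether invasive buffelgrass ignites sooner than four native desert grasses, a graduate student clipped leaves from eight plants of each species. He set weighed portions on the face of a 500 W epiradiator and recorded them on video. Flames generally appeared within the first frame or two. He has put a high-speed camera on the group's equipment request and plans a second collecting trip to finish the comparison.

The purchase and the trip can both wait. Releasing a pinch of leaves takes longer than a frame or two, so these recordings mainly time his hand. Contact with the disc heats slender blades so fast that invasive and native grasses alike can light on arrival. Finer timing would leave that problem intact, and the present videos cannot show whether the species differ.

What he needs is a piece of 2-mm wire mesh, clamped about 1 cm above the heater to carry the leaves. With the empty mesh at 370–400 °C and air rising at 0.1 m/s, he can expect 0.2 g of 2-cm clippings to take roughly one to four seconds.

Support for those figures is slim, so he should spend an afternoon checking them. If his driest, finest grass still lights on arrival, the clamp goes up. If his dampest, coarsest grass never flames, it comes down. He should then rerun all five species at one height, both fresh and oven-dried, since an apparent buffelgrass difference could simply reflect its moisture that day.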